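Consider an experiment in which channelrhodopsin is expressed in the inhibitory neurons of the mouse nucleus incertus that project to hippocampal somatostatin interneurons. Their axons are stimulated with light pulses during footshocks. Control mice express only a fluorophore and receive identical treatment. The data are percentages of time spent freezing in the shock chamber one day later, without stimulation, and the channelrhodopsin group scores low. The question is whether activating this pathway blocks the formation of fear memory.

Start with the circuit. Activating this input inhibits somatostatin cells, which disinhibits a subset of principal cells. Those cells are probably favored for recruitment, and natural cues may later be too weak to reactivate them.

Two explanations therefore predict the same low score: no memory formed, or one formed that needs the stimulated state for retrieval. Only the second predicts that conditioned freezing returns with stimulation. The test must consequently reuse the training fibers, wavelength, power, and pulse pattern.

Next, retrieval might need the state alone or the state plus the context. Inhibiting somatostatin cells can evoke freezing in a novel context, while other manipulations may restore it only in the training context. Yet in that context, natural recall can mask a rise or be disrupted by stimulation. Hence both contexts are needed, in counterbalanced order, with the unstimulated recall test placed afterward or also counterbalanced.

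A state-driven response should come and go with the state. About 24 hours after training, record each tethered mouse in each context, without shocks, for two minutes off, three on, and two off. Then calculate:

Change = percent freezing during light − percent freezing during the first off period.

Light itself could be a cue, so compare this change with that of the fluorophore controls. Plot 30-second bins, looking for onset within about a minute and a decline afterward.

Stimulation could also cause freezing directly. Check with three minutes off and three on before conditioning where possible, and include opsin mice shocked without light.

It follows that a reversible, pairing-dependent rise in either context demonstrates a stored association, although stimulation itself may be the conditioned cue. A rise confined to the training context suggests that both state and context are required. Uniformly poor recall, with a verified manipulation and controls that learned, supports impaired formation or consolidation without proving it. Because evidence across laboratories is mixed, test these predictions in your own animals.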